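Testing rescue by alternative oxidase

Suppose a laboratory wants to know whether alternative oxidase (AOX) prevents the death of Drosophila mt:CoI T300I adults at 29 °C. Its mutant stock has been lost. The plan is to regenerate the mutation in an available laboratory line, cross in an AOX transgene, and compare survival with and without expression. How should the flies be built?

A rescue experiment requires a mutant that dies when untreated, and the choice of maternal donor determines whether this one will. T300I kills adults within five days at 29 °C when CoIII residue 109 is leucine. Proline at that position prevents the defect, possibly by preserving cardiolipin binding. Most stocks have proline, and the donors look equally healthy with either residue. A rebuild checked only at T300I is therefore likely to survive with or without AOX, leaving nothing to rescue.

Sequence CoIII in the actual cultures available, and generate T300I in one with leucine 109. Verify both positions in each recovered line, and confirm that it holds a single mtDNA type. Maintain the flies at 18–22 °C. Introduce AOX and its driver through males, so that mutant mothers always supply the mitochondria.

Next, test mutants lacking AOX at 29 °C against non-mutant controls of the same nuclear background. Survival beyond five days calls for rechecking CoIII. Begin the AOX comparison with a line whose untreated adults die on schedule.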